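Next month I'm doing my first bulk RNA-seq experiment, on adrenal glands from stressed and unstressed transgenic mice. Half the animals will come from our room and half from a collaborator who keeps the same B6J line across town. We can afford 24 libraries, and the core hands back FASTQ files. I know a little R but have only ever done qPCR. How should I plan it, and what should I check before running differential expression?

I'd run six stressed and six unstressed mice from each colony, one mouse per library, so that site can't be confused with stress. Use one sex and a narrow age range, since adrenals differ greatly by sex.

First, genotype every mouse by PCR for the B6J Nnt deletion, ideally adding a substrain SNP panel. Transgenic lines labelled B6J can carry intact Nnt from B6N or another strain, so colonies and even littermates may differ, and Nnt affects adrenal redox balance and steroid output. If it varies, use one genotype or balance it across treatments.

For the experiment:

- Use one stress protocol, preferably in one room after two weeks of acclimation, with several cages per group.
- Collect in a fixed morning window, at a set interval after stress, alternating groups. Keep controls away from the procedure and euthanise within two to three minutes of touching the cage. Save plasma for corticosterone.
- Practise trimming fat from adrenals, and snap freeze them whole.
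- Extract in balanced batches with DNase, aiming for RIN 8 or above.
- Request stranded poly(A) libraries in one batch, with 25 to 30 million read pairs each.

Run FastQC and MultiQC, quantify with Salmon, and import into DESeq2 with tximport. The core may run nf-core/rnaseq for you, leaving only the R work. Before testing, check the following:

- Depth and mapping rates should be similar across samples.
- Xist, Ddx3y and transgene expression should match your records. Nnt gene counts can't confirm its genotype, because the deleted allele is still transcribed.
- A PCA of variance-stabilised counts should reveal any site effects, batch effects or outliers.
- High Ucp1 or Adipoq suggests attached fat, while erratic Th or Chga can mean uneven medulla recovery.

Use raw counts with the design ~ site + stress and a 5% false discovery rate, then check that the response looks similar in both colonies. Add Nnt status as a covariate if it varies within colonies. If it coincides with site, report that the two can't be separated. Exclude samples only for technical reasons. Before paying for libraries, use your qPCR skills on Fos or Nr4a1 to confirm that an acute stressor worked, and keep the second adrenal as a backup.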